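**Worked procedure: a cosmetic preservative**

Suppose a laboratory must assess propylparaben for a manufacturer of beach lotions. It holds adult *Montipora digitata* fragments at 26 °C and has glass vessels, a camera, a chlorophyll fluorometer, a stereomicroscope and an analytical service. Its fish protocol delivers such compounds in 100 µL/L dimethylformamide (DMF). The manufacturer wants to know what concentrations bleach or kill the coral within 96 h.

The fish protocol transfers poorly. Less DMF than it specifies can cause this coral to expel its mesenterial filaments, or digestive threads. Survival, tissue cover, colour and Fv/Fm can appear unaffected at over ten times the specified amount, so a solvent control may conceal stress. Dose from saturated seawater instead.

1. Stir surplus propylparaben in seawater, in glass, at 26 °C for at least 48 h.
2. Allow at least an hour for settling. Recover the central 80% by glass pipette, leaving particles behind.
3. Treat this as the highest possible concentration. Space the dilutions using a pilot, since bleaching may occur hundreds of times below lethal levels.
4. House six fragments per group separately. Include seawater controls and a positive control of 38 µg/L nominal copper (80 µg/L CuCl₂), which should bleach fragments without affecting survival or Fv/Fm.
5. Transfer fragments to fresh solutions at 48 h. Analyse fresh and aged water, renewing more often if losses exceed 20%.
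6. Compute recovery as 100 × measured/nominal. Outside 80–120%, use mean measured concentrations.
7. Record deaths, tissue loss and Fv/Fm. Measure bleaching as greyscale brightness gained between standardized initial and final photographs. Scale it across the experiment as 100 × (value − minimum)/(maximum − minimum), which is a relative score and does not measure pigment lost.
8. Check negative controls against the proposed limits of no deaths, tissue loss in at most one fragment, initial Fv/Fm of at least 0.45 and bleaching of at most 30%.
9. Base the assessment on the bleaching EC50 or the LC50, whichever is lower.

If DMF cannot be avoided, use an equal dose of about 6 µL/L or less across treatments and add a solvent control. Score expelled filaments and deep polyp retraction microscopically. If either is commoner than in seawater, cut the solvent and regard the results as potentially confounded. Untreated fragments occasionally expel filaments too, and the evidence comes from one laboratory, so even this low dose needs checking.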